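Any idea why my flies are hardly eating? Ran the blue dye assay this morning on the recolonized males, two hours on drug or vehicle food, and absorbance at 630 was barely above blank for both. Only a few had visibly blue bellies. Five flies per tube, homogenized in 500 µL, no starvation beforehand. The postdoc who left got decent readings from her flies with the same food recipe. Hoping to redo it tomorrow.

They may be eating normally, with too little dye in the extract to read. Unstarved males eat very little in two hours, and five flies in 500 µL is very dilute. The postdoc may have used females or starved flies, so check her notes if you can. Since vehicle was equally low, drug aversion isn't the main problem.

Tomorrow, homogenize 10 males in 200 µL, which is five times more concentrated. Spin for 10 minutes at top speed and read 100 µL of clear supernatant in a plate, avoiding the fat on top. Use 1 to 2% Blue No. 1 in fresh, moist food, and feed for three to four hours from lights-on. Sort the flies today so they need no CO2 beforehand. Subtract the reading from flies fed undyed food, and run a dye dilution series to check that you're in range.

Include one vial starved overnight for about 16 hours on 1% agar as a positive control. If those are blue but read low, look at the extraction or reader. If they stay pale, remake the food and check the dye concentration.

If only the starved flies give a signal, you can starve every group, though that measures hunger-driven refeeding. For normal drug intake, feed dye for 24 hours and measure excreted plus internal dye (the Con-Ex assay).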